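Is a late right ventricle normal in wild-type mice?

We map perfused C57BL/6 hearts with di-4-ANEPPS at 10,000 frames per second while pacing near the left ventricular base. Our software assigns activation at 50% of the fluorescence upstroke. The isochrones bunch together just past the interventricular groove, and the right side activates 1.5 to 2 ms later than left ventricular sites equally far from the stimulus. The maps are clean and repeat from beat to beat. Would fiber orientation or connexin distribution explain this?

Look at the shape of the right ventricular upstrokes before pursuing either explanation. With left ventricular pacing, they often shoot up and then creep to their peak. The likely cause is light from the septum passing through the thin free wall. Because the creep increases the amplitude, the 50% level is reached around 2 ms late. Your lag could be entirely artifact, and such an artifact would repeat on every beat.

Here is how to find out.

1. Go back to the full-rate data. Your dye and frame rate are suitable. At 250 Hz an upstroke would occupy just one or two samples, and a slow indicator such as ArcLight would blur its phases.
2. Filter as little as possible and color each pixel by shape: one even rise, a slow foot leading into a fast rise, or a fast rise with a slow finish. Be suspicious if slow finishes begin where your isochrones bunch.
3. For all pixels, redefine activation as the time of the maximum Savitzky–Golay derivative. Use the smallest window that yields a stable maximum, and verify that it marks the early, steep part.
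4. Plot the 50% time minus the derivative time across the heart, and redo your delays and velocities. A shrinking lag depends on how you timed it. About half the error typically survives, so 1 ms is still not evidence of slow conduction.
5. Record unipolar electrograms during imaging and mark their steepest negative slope. Calculate error = mean time of surrounding pixels − electrode time. Group the errors by region and shape, because pooling dilutes the bias. Even rises should give nearly zero.

The septal explanation is an inference, and the sizes are rough guides from sparse evidence, so use the electrodes to learn your own rig's error instead of subtracting mine. Without electrodes, publish both timings and avoid assigning this lag to conduction wherever the upstrokes have two phases.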